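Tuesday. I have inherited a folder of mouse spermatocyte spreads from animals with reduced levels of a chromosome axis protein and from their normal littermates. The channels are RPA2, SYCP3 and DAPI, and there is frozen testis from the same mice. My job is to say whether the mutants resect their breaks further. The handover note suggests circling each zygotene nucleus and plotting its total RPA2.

What would that total include? In yeast, lowering the axis protein Red1 makes DAPI-poor RPA clumps commoner, and even rad50S cells, which cannot resect, have them. I don't know whether mice do this, so I'll inspect the overlays first.

If I find clumps, I'll tally them separately and measure only chromosomal foci and tracks, keeping every nucleus. I'll also need a control with breaks but blocked resection, since Spo11 knockouts could miss break-dependent aggregates. Masking is unvalidated, so any length claim must come from physically mapping resection endpoints in testis DNA.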